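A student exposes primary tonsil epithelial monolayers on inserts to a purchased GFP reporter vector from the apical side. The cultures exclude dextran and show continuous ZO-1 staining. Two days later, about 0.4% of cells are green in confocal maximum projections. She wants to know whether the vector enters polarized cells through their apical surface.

**Would counting the topmost cells settle it?**

No. Unpolarized cells can perch on a perfectly sealed sheet, meet the vector first and account for such rare positives.

**What should she count instead?**

She should examine every green cell in XZ and YZ, separating those sharing the ZO-1 belt (integrated) from those above it. Delivery is 100 × integrated positives / all integrated cells.

**Are the upper positives therefore artifacts?**

They may instead have been infected below and expelled. She should look for fewer perched cells on unexposed inserts, earlier positives within the sheet and shed positives in apical washes.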